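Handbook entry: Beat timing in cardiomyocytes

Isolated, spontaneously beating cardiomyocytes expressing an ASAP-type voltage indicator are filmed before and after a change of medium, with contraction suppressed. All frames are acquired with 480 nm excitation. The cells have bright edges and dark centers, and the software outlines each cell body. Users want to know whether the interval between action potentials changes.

Keep the cell-body outlines. Internal sensor that glows at 400 nm biases absolute voltages calculated from F480/F400, but these recordings use only 480 nm, and steady internal light cannot shift event times.

1. Drop roughly the first second, since the indicator is still photoswitching.
2. Average each cell body, avoiding neighbors because their membranes contribute other beats.
3. Subtract background and calculate ΔF/F to express changes relative to baseline.
4. Time successive action potentials using one detection rule, so that intervals are comparable between media.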